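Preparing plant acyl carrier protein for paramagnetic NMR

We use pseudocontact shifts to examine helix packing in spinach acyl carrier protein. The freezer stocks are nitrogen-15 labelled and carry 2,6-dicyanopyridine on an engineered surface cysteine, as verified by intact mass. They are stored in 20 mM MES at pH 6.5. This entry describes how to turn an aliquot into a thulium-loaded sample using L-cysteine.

1. Exchange the aliquot into 50 mM Tris-HCl, pH 7.5, containing **300 mM NaCl**. Cysteine condensation depends on salt, which the storage buffer lacks.
2. Bring the mixture to 50 µM protein, **0.5 M cysteine** and 10 mM TCEP, maintaining the Tris and salt concentrations and readjusting the pH. TCEP stops cystine from precipitating. The millimolar doses used for other cyanopyridines are inadequate, because even with salt, reactions below 100 mM tend to stall after one addition.
3. Allow 30 minutes at 25 °C, then look for a 208 Da gain over the stock. A gain of 104 Da means one nitrile remains, so recheck salt and cysteine first. Always measure this, since evidence on the salt effect's size is limited.
4. Return to MES only when both nitriles have reacted, because early desalting hinders completion.
5. Add 6850 M⁻¹ cm⁻¹ to the protein's extinction coefficient at 280 nm, since the tag also absorbs.
6. Titrate to about 0.6 thulium ions per tag. Substantially more can broaden peaks and precipitate protein.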